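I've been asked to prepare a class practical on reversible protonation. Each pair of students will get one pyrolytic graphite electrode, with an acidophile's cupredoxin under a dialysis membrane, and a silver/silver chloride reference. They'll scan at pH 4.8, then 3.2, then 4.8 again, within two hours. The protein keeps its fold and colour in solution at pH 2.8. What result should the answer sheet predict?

The exercise depends on a round trip, and my only grounds for expecting a safe return come from a different physical state. The students' protein will be lying against a solid. There, acid can inactivate a molecule that would be unharmed in solution, probably because surface contacts pull it into another structure. Restoring the buffer needn't restore that structure.

With this cupredoxin on graphite, the wave is nearly gone by pH 3.5. So I should predict a clear first scan, little or nothing in the second, and no recovery in the third. Students would probably decide that acid unfolds the protein by itself, or report a shift from a bump that barely clears the baseline. Adding 200 mM NaCl would hardly help.

I have to regard the acid step as possibly permanent, and find the range for this protein on our graphite before writing the sheet. I'll try pH 4.5, 4.2 and 3.9, each on a new film, with scans at 4.8 before and after. For each, I'll divide the final baseline-subtracted peak area by the starting area, and compare that with a film put through matching exchanges at 4.8 alone. The class will use only a pH whose recovery matches the control. Their instructions will say to finish all measurements at 4.8 first, to take no midpoint from a collapsed wave, and to ask for a new film if the signal doesn't return.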